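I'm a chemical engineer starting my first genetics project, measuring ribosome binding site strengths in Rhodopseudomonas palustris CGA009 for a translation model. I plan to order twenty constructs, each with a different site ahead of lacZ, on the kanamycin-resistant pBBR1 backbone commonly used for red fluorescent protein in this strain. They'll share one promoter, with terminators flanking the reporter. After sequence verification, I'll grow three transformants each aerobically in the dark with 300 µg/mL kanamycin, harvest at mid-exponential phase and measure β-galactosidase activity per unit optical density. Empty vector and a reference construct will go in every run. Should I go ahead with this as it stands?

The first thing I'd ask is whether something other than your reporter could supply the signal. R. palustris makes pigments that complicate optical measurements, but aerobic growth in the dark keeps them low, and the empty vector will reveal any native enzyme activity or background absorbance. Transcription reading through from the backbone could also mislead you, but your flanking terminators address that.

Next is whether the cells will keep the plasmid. Your plan assumes that growth in kanamycin proves they do. Yet needing 300 µg/mL suggests a tolerant host, so cells that lose the plasmid might persist, adding turbidity without enzyme. The backbone's record comes from a much smaller reporter, and if loss varies with lacZ burden, it would distort your strengths reproducibly across transformants.

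The specifics are experimental findings, and the evidence for them is limited. In CGA009, kanamycin maintains pBBR1 with red fluorescent protein well, but with lacZ it can fall far below one plasmid per chromosome while cultures still grow and give signal. Gentamicin maintains several copies. Doubling the kanamycin slows growth with no demonstrated benefit.

So I wouldn't order as it stands. Switch to a gentamicin marker, select at 300 µg/mL, and pilot one strong lacZ construct first. Extract total DNA at mid-exponential phase and run qPCR for the marker against a single-copy chromosomal gene such as dxs. Several copies per chromosome supports ordering the rest, whereas a ratio below one means poor maintenance and calls for integrating the reporter.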